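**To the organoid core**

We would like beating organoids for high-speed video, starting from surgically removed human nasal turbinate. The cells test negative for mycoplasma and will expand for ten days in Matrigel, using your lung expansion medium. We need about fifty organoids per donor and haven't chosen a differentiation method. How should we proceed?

**Reply**

Contamination is the usual concern with nasal tissue, but your negative test addresses the kind hardest to spot.

Your readout depends on an internal space, though, and a medium shared between tissues can support good growth without producing the same architecture. Cilia here project into the lumen. Unlike lung organoids, swab-derived nasal ones can remain solid and barely ciliate, probably through crowding. Surgical samples might do likewise, leaving you little to film.

If yours are solid, we suggest making them hollow first. Give four days in Advanced DMEM/F-12 with just 1% each of HEPES, GlutaMAX and penicillin/streptomycin, renewed on day 2. Once you have confirmed that lumens have enlarged, start complete PneumaCult-ALI with 10 µM DAPT, feed on alternate days, and look for beating after 6–10 days. Experience is mixed even with swabs, so pilot this against an immediate switch, comparing the proportion that beat.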